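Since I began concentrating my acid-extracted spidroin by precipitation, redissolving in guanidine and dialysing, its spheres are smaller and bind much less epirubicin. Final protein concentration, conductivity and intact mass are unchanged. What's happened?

Most likely, the guanidine has erased the structure your protein acquired during acid extraction. Acid-extracted spidroin can retain extra beta-sheet and small assemblies, which may favour larger, porous, more negative spheres that bind more cationic epirubicin. Unfolding resets these without changing mass, concentration or conductivity, giving smaller, smoother spheres.

The next possibility is that precipitation removed an anionic contaminant, such as nucleic acid, that was binding some of the drug. Residual guanidine or precipitant is unlikely given the matching conductivity.

Split one extract four ways: untreated, guanidine only, precipitated and redissolved without guanidine (if it will dissolve), and the full procedure. Dialyse them together and match concentrations. Compare DLS, A260/A280 and, if available, circular dichroism, then make spheres and measure size, zeta potential and loading. A loss of negative charge needs confirming on the spheres themselves, because the soluble proteins can rank the opposite way. Keep the time between dialysis and sphere formation fixed, because silk assembles as it stands.

If guanidine alone reproduces the change, it is structural. If precipitation alone does it and A260/A280 falls, your earlier loading probably owed something to nucleic acid. In that case I'd keep the cleaner protein and reoptimise the ratio of drug to spheres.

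To recover the old behaviour, start from extract that has never been in guanidine and concentrate by dialysis against 10 to 20% PEG 20,000 using a 3.5 kDa membrane, checking often so that it doesn't dry out. Centrifugal ultrafiltration also works if you use short spins and mix between them to prevent gelling.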